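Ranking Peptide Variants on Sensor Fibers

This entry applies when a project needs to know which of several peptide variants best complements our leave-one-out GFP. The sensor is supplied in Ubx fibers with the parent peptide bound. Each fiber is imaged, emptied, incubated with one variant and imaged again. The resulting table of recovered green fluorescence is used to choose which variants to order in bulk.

1. Strip at pH 2.0 with 1.25 M NaCl. After low-salt treatment, the pocket's negative rim apparently binds positive Ubx, making every variant look inactive.
2. Refold through three washes of 100 mM sodium phosphate, pH 8.0, also with 1.25 M NaCl, because the attraction arises on neutralization.
3. Stay within 1.0–1.25 M for both stages. At 0.5 M sites stay blocked, and at 1.5 M background obscures differences.
4. Rank variants only after the parent peptide clearly outshines a buffer-only control, since evidence for these conditions is limited.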